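**When totals conceal a response**

A strong local change shrinks when added to unchanged components, and can vanish when added to opposing ones.

Geneticists seek sex chromosome markers by comparing a DNA repeat's abundance in females and males. Plentiful copies on other chromosomes can hold the ratio near one, even when a sex chromosome carries a conspicuous block.

Physiologists score how closely neurons follow rhythmic stimulation by averaging spike positions around the cycle. A cell firing equally at two opposite points scores near zero, despite precise timing. Both summaries lose what their components show.

**Worked case**

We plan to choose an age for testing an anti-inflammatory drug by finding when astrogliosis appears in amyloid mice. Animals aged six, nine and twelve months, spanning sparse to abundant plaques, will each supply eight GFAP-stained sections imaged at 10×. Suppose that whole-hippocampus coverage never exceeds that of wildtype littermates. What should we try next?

Coverage also merges unlike parts. Astrocytes around plaques resemble the chromosome block, diluted by everything else. If distant astrocytes lose GFAP, they subtract like the opposing spikes, and coverage can sink below wildtype. A suitable age would be wrongly rejected. Laboratories report mixed results, so test this explanation on the same images.

Measure clustered coverage by running Analyze Particles on each thresholded mask, initially retaining objects of at least 1400 µm². Confirm that this excludes most isolated astrocytes, then fix the cutoff. At every age, report clustered and total coverage for the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.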